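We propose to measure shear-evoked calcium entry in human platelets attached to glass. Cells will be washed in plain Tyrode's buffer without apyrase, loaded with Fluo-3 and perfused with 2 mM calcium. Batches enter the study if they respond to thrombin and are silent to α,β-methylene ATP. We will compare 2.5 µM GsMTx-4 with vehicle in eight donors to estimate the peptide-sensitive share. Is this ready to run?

Reviewer's comment: Estimates from a single inhibitor make me pause, because drugs can disturb processes beside their stated targets. Streptomycin, used on leaves to stop chloroplast protein synthesis, also slows removal of a protective pigment, apparently indirectly.

For that to bias a result, the second process must be running. In whole blood it is: the ATP-gated channel P2X1 promotes thrombus growth, and this dose of GsMTx-4 cuts its calcium responses by about 40%. There one must compare the peptide plus 1 µM NF449, a P2X1 antagonist, against NF449 alone.

Your platelets are different. Washing without apyrase lets released ATP desensitise P2X1, and your entry criterion confirms that it is silent. NF449 would have nothing to block. Run the two arms as proposed, pair them by donor, and report the GsMTx-4-sensitive fraction.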